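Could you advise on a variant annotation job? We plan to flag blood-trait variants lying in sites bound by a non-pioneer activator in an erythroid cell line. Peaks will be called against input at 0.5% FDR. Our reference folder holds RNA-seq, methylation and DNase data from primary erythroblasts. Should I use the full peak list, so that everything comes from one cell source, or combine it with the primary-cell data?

Your first route would let significance alone stand as proof of each site. An error rate calculated against background doesn't predict how many hits will survive a separate test, especially among hits in places where the biology says they shouldn't be.

Your activator needs accessible DNA, yet a quarter or more of its peaks may lie outside it, even at your threshold. Their origin is unknown. They are mostly distal and, though testing is sparse, largely fail ChIP-qPCR. You would flag too many variants as sitting in bound enhancers.

So combine the data, using the DNase map as a filter. Primary cells of the same lineage can be close enough to serve, though the match to your line needs checking. Take the most enriched 250 bp of each peak, keep it only if it directly overlaps a sensitive region, and then bring in the variants. Store the rejects, since some will be real. Record promoter and distal losses separately, and if losses are heavy, examine the antibody and the match between the cells before annotating from the retained sites.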